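Bacteria from mouse faeces, incubated in their own diluted faecal liquid, take up almost no EdU, a tag for newly made DNA. Replace half the liquid with oxygen-free rich broth and labelling appears. The liquid alone probably cannot sustain replication. An assay of biosynthesis thus reports on the medium as well as the cells.

**Worked case**

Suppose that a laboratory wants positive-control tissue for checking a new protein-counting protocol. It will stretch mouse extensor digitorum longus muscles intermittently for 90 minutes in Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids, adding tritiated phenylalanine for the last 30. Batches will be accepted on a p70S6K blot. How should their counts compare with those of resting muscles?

Here too, a tracer must be built into new material in a plausible but lean fluid, and cells cannot build faster than their scarcest supply allows. The buffer stands where the faecal liquid stood, and phenylalanine replaces EdU. Expect little or no difference from resting muscle, for which the new protocol might wrongly be blamed.

The blot would not warn anyone. In this buffer, stretch can raise mTOR signalling while synthesis shows no detectable increase, although the evidence is limited and a small rise remains possible. Prepare the tissue in high-glucose DMEM, where both respond. Use it undiluted, since the half-and-half recipe belongs to the bacteria. Change it every 30 minutes, and accept batches only when an established assay shows increased incorporation.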